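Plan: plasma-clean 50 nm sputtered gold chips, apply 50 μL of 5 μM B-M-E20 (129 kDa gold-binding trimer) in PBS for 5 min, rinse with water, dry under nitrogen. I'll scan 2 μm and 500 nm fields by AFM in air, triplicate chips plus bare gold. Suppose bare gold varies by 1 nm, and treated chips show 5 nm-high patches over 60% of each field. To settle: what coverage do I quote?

The obvious figure is 60%. The patches stand five times higher than the variation in bare gold, so a height threshold will separate them cleanly, and 5 nm is reasonable for one dried layer of a 129 kDa protein.

Could they be dried PBS? That would require buffer to remain on the chip, but its salts dissolve readily in the water rinse, and leftover crystals would be unlikely to share one height across every field of three chips. The tip also widens raised features. A sharp tip adds roughly 5 to 10 nm at each edge, which matters little for broad islands but more for narrow ones. This is the usual limit of an AFM area measurement, so I'll state the tip radius and typical patch width.

The reading holds for the surface as imaged. I'll threshold about 2.5 nm above the background, average fields within each chip, and quote about 60% apparent coverage by AFM in air after 5 minutes of adsorption, with the standard deviation across the three chips.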